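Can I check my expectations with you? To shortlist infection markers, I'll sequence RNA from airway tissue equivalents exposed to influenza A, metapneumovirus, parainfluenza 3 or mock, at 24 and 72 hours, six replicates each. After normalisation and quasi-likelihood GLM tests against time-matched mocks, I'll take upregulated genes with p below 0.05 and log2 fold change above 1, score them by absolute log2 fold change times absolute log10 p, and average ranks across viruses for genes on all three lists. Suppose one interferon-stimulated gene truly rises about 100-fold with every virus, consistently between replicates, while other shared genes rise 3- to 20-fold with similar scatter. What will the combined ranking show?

The score multiplies effect size by statistical evidence, so both terms need comparing. A 100-fold rise has a log2 fold change of about 6.6, whereas rises of 3- to 20-fold give about 1.6–4.3. With six replicates and similar scatter, the larger change should also have the smaller p-value. The leading gene therefore has about a 1.5-fold advantage over its nearest rival before the p-value term widens the gap.

The fold-change cutoff is arbitrary, and could in principle decide the winner by excluding it from one list. Here, however, the cutoff is twofold and the gene lies fifty times above it. Moving the threshold changes which weak genes qualify, but does not alter any surviving gene's score or their order within a list. It would have to approach 100-fold to remove the leader.

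Comparison with mocks raises another possibility. Infection changes RNA composition, so normalisation errors need not cancel between infected and mock tissue. Such an error nevertheless shifts all genes in a comparison by approximately the same log amount, and cannot plausibly erase a fivefold gap between them. Very low mock counts could affect this gene more specifically by making its fold change imprecise, but the stated consistency and similar scatter make a reversal unlikely. Differences in overall response strength between viruses are largely handled by ranking within each virus.

The combined ranking should therefore put the 100-fold interferon-stimulated gene first, provided time points are handled alike for each virus. It should lead the shared genes in every list, with the others following roughly by fold change and close neighbours sometimes swapping places. Some threefold genes may miss a filter and drop out. The top position would reflect real induction and make the gene a sound shortlist candidate for a shared infection marker, although it would not distinguish among the three viruses.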